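It is easy to credit everything a drug does to binding its target. Yet MK-8722, which directly switches on the cellular fuel gauge AMPK, also hampers respiration at high doses. The resulting energy shortage trips the same gauge, and direct activation gets too much credit.

Yeast offer another trap. Sorbitol and mating pheromone together kill many cells, by an unknown route. Dead cells stop making fluorescent reporters and may shine red, so two compatible signaling responses look mutually exclusive. The chemistry differs, but both experiments overtax cells and then count the consequences as signaling.

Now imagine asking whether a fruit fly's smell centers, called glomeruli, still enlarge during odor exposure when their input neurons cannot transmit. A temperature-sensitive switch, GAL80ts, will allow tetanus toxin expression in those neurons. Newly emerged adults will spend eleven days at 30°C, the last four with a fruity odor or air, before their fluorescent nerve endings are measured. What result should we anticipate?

Here too, a generous dose falls on cells that must stay healthy for the answer to mean anything. Warmth stands in for drug concentration, and the nerve fibers for the struggling mitochondria. Growth may well seem reduced or absent, inviting the claim that it requires transmission, when deteriorating fibers could be masking it.

The toxin can itself damage these fibers, with young flies and strong expression the worst combination. The temperature shift should therefore be as mild as will do the job. Keep adults at 17°C for about eight days, then use 27.5°C for just the four days of odor. Examine the fibers for breaks, and check that downstream neurons stop responding. On that gentler schedule, expect growth to persist.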